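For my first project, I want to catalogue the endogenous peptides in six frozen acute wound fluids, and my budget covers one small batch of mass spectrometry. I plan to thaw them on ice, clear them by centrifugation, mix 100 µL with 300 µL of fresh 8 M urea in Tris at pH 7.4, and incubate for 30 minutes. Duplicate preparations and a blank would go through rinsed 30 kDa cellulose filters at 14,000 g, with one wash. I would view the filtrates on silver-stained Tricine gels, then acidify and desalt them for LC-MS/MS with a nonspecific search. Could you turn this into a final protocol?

With one batch to spend, it is worth asking how you would tell a peptide-poor fluid from a poor extraction. A single buffer cannot separate them, because both give sparse, reproducible results. A small amount of experimental evidence from wound fluid suggests something that general chemistry would not predict: even 6 M urea tends to leave many peptides unrecovered. Including RapiGest or trifluoroacetic acid before the spin improves the yield, perhaps by loosening binding to retained proteins or the membrane.

Start by filtering two aliquots of one fluid, with and without RapiGest, and running them side by side on your Tricine gel. Extra bands with the surfactant would reveal the loss without using instrument time.

Unless that check disagrees, mix 100 µL of each cleared fluid with 300 µL of fresh 8 M urea in Tris, pH 7.4, adding RapiGest to 0.05% final. Incubate for 30 minutes, filter at 14,000 g, wash with 100 µL of extraction buffer and pool. Acidify, desalt and analyse the duplicates and blank as you proposed.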